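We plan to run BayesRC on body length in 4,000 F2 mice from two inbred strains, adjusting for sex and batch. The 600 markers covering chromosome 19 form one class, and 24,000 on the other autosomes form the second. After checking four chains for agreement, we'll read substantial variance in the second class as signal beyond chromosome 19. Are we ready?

A small set facing a much bigger one can lose weak signals to it, provided that the bigger set contains correlated replacements. That is how BayesRC can fit hundreds or thousands of tiny effects outside a complete cattle annotation, and why interspersed classes need simulations before interpretation.

Your classes, though, occupy separate chromosomes, which assort independently in an F2. Every marker linked to a chromosome 19 variant is already in the small class, and chance correlations among 4,000 mice are slight. The replacements are missing.

Go ahead as planned. Check the four chains, and report each class's variance with its credible interval.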